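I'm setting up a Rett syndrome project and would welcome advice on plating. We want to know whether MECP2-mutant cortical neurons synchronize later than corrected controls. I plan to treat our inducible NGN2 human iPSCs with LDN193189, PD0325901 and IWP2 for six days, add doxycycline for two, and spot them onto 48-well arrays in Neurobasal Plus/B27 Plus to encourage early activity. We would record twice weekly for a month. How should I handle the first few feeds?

Save the Plus medium for the second week. Given at replating, it pushes even forebrain-patterned NGN2 neurons toward a posterior identity, strongly inducing HOXA1 and reducing TBR1 transcripts. You would still see firing, and could easily attribute the results to cortical cells. Starting seven days later largely removes the problem while still producing active cultures, probably because the neurons have stopped responding to regional signals.

Leave your patterning and induction as they are. Then spot 30,000 cells into each PEI-coated well in standard Neurobasal with retinoid-free B27, supplemented with 2 µg/mL doxycycline, 10 µM Y-27632 and 500 nM RO4929097. Count this as day zero.

On day two, renew 70% of the volume with the same mixture. On day five, treat for an hour with 1 µg/mL mitomycin C, then make a full change into the retinoid-free medium with 100 nM RO4929097. On day seven, transfer mutant and corrected wells to Neurobasal Plus/B27 Plus together, and follow their synchrony from there.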